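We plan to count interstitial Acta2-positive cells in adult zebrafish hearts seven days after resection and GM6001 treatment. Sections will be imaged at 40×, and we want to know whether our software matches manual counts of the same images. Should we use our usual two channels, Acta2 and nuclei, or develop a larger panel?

Selecting cells with one marker borrowed from another species gives me pause, because unexpected populations can share it and be misnamed. In ageing worms, for example, the "neuronal" rab-3 promoter can also become active in the intestine.

Your hearts will have that complication. The extra Acta2-positive cells under GM6001 lack a col1a2 fibroblast reporter, and fibroblasts in regenerating hearts activate without detectably inducing acta2. The count therefore can't establish activation or "myofibroblast-like" identity.

However, that only harms a conclusion about what the cells are. Your software and your observer will see identical stained objects, and lineage cannot change whether they agree. Use the two channels, and compare the Acta2-positive counts image by image.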